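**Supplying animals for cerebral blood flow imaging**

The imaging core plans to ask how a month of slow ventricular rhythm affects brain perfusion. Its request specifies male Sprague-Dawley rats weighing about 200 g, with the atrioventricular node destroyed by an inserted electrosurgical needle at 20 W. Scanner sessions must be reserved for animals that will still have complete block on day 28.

The word to notice is "inserted." In these rats, embedded needles at this power often stick and cause fatal hemorrhage.

1. Substitute a polished, blunt 0.8 mm tip, because surface contact gives most of them four-week block.
2. Under ventilated anesthesia with analgesia, rest it between the aortic root and the neighboring fat pad. Avoid touching the aorta, which can bleed fatally.
3. Coagulate at 20 W for 5 seconds.
4. Pilot this first, since laboratories differ and some succeed with needles. Count bleeding deaths and day-28 block, then reserve scans accordingly.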